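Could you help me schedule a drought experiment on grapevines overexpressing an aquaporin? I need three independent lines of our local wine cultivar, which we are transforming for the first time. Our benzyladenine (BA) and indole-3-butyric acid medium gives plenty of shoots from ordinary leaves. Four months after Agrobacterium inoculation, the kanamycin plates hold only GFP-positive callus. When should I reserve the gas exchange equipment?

Reserve it once you have confirmed plants, because your medium may never regenerate infected cells under selection. First compare media on inoculated explants on kanamycin, changing the auxin itself, since higher doses alone may fail. Try 2.5 mg/L BA with indole-3-acetic acid at 0.3, 0.4 and 0.5 mg/L beside your present recipe. These doses have slim support from one cultivar, so broaden them if needed. Allow about 150 explants per candidate, maintain its hormones from preculture through shoot formation, and adopt whichever gives the most independent fluorescent shoots per inoculated explant.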